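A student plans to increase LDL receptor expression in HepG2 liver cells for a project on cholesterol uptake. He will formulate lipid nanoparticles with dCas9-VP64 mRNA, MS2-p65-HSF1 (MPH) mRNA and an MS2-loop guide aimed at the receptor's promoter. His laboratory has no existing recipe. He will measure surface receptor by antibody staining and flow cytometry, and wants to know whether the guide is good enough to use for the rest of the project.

Question 1. How much of each mRNA should accompany 8 µg of guide, and why?

He should use 6.4 µg of dCas9-VP64 mRNA and 50 ng of MPH mRNA, following the starting mass ratio of 0.8 : 0.00625 : 1 for dCas9-VP64, MPH and guide. Using 8 µg of everything would deliver 160 times as much MPH, and an excess of it can activate the HIV reporter in J-Lat cells with no targeting guide. Whether a liver cell's own promoters do the same has not been established. The low ratio activates CD25 in both Jurkat and resting CD4 T cells, so he can begin there without first titrating it for HepG2.

Question 2. Why would brighter staining than in untreated cells be insufficient, and which comparison decides the matter?

Treated cells receive lipid and two activators as well as the guide, so a rise does not show that targeting caused it. He needs a second formulation, identical except for a scrambled guide that retains the MS2 loops. He should apply both at one dose and stain them beside untreated cells. The targeting signal minus the scrambled signal measures the guide's contribution, and this is the deciding comparison. The scrambled signal minus the untreated signal measures background.

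Question 3. What should he do after seeing the three samples?

If the scrambled guide increases staining, he should try lowering MPH first. Thinning out the whole mix would preserve the ratio, so he can encapsulate the RNAs individually and make a dilution series of MPH alone, testing both guides throughout. He then co-encapsulates at a ratio giving targeted activation with little background and titrates the total dose. If background remains, he examines the RNA dose, particles and scrambled sequence.

If neither guide increases staining, he should check delivery and try another guide. If only the targeting guide clearly increases it, he should keep the mix and begin the uptake experiments.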